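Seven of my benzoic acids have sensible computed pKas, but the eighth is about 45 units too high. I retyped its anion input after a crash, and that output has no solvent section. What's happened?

You almost certainly ran that anion in the gas phase. At 298 K, 45 pKa units is about 61 kcal/mol, just the size of a benzoate's missing hydration energy.

1. Copy the keywords from a working anion input, since other settings may also have been lost in retyping. Confirm that the charge is -1 and the multiplicity is 1.
2. Rerun the optimization and frequencies in solvent, starting from the geometry you have. If the other seven used solvent single points on gas-phase geometries, repeat only that step.
3. Check that the solvent section appears and the energy drops by roughly 0.1 hartree.

If the pKa is still a few units out, compare the functional, basis set and temperature with the neutral acid's job, and look for imaginary frequencies.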